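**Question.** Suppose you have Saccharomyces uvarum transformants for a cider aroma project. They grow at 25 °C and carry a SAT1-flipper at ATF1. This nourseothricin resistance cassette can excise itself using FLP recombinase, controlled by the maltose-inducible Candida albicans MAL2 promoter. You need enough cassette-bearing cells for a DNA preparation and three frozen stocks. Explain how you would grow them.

**Model answer.** The marker carries its own means of removal, held back only by a switch. Switching something off need not end all its activity. In deuterium imaging, for example, room lights can emit radio noise even when dark, probably because their drivers remain powered.

Withholding maltose may similarly leave some FLP being made. Cells that lost the cassette would stall under selection, making correct clones look wrong, or accumulate without selection, giving mixed stocks.

In the related S. cerevisiae, the promoter is leaky, and cassette-bearing strains grow poorly in nourseothricin broth, probably through repeated marker loss. They do grow on YPD agar with 10 or 75 µg/mL nourseothricin. S. uvarum may behave differently, but plates are the sensible starting point.

I would streak clones and parent at both concentrations, choose one that permits only the clones, and grow 2 × 2 cm patches on it. I would scrape these into water for DNA and 15% glycerol for freezing. Before adopting broth, I would compare liquid growth with and without drug, and estimate retention from colony counts on selective and plain agar.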